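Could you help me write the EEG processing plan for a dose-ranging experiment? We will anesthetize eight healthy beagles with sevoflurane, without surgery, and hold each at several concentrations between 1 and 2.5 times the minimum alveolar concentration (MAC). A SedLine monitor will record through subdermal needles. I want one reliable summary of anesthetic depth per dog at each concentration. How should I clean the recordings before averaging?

Do not let the artifact percentage alone decide what is deleted. SedLine can flag heavily suppressed canine EEG as artifact even with quiet muscles. At your top concentration, be prepared for artifact to average about 50%, with wide scatter. A simple cutoff could remove your deepest periods.

1. Save the raw trace, suppression ratio, muscle activity and artifact percentage on one clock. Log movement and electrode handling.

2. Record blood pressure and time since induction. High artifact under sevoflurane accompanies high doses given early and low pressure, so you cannot attribute it to depth alone.

3. Mark flat and continuous stretches in each raw recording. Include unflagged stretches, since heavy suppression can also come with low artifact.

4. Within each dog, compare artifact readings for the two kinds of stretch, using times when muscle activity is low and nobody is touching the needles. If artifact repeatedly climbs as the trace flattens and drops as activity returns, a cutoff will delete deep periods. If it is high in both, look for an electrode fault or interference. If it is low in both, your setup is not flagging suppression.

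5. Remove stretches with a confirmed electrode fault, whatever the depth. Also remove those in which the dog is moving, muscle activity is high and the trace is unsuppressed.

6. Use routine exclusion for the holds from 1 to 1.5 MAC. Suppression is mild there, and you will lose almost nothing.

7. For the deeper holds, read the trace, suppression ratio and muscle activity together before discarding anything. This step matters most to your result. Where the trace is suppressed, the ratio agrees, the muscles are quiet and the electrodes are sound, keep the stretch in that dog's summary despite its flag.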